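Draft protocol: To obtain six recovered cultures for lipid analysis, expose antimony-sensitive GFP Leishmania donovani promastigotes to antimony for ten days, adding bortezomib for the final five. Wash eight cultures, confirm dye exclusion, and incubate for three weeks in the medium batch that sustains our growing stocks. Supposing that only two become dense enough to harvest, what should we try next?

Comments: Bad medium is the obvious suspect, but the stocks grow in it.

Notice instead that the quality check precedes the most demanding stage, and so passes things that will fail later. Microchannels in a water-softening film can look perfect off the mold, then lose much of their depth during sealing. Here staining is the inspection and renewed division the ordeal, so eight acceptable cultures overstate your supply.

For unknown reasons, these arrested cells can stay green and exclude dye yet mostly fail to regrow, even when a worse-staining line recovers. Don't assume that waiting will rescue them.

1. Estimate this line's regrowth fraction on this schedule, with a binomial interval and antimony-only controls.
2. If it is near a quarter, a rough expectation here, start 35 cultures for 90% confidence of six recoveries.
3. Inspect weekly, passage the positives, and keep the negatives beyond three weeks.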